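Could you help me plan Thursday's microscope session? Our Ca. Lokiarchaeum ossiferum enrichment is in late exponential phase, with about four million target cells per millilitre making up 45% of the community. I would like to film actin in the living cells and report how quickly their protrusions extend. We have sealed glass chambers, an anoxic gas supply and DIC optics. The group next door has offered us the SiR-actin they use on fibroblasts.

Get the original SPY650-FastAct instead. Success in fibroblasts does not predict labelling in Lokiarchaeum, where SiR-actin and even FastAct_X give hardly any signal. Add the original to your culture at 1:1,000, seal the chamber anaerobically, and allow three hours or more before imaging at 640 nm. You should see cell bodies and moving protrusions.

Use those images to locate actin, but expect the labelled protrusions to extend at roughly half their normal pace. For the rate you report, film a second, dye-free chamber from the same bottle by DIC and divide length gained by elapsed time.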